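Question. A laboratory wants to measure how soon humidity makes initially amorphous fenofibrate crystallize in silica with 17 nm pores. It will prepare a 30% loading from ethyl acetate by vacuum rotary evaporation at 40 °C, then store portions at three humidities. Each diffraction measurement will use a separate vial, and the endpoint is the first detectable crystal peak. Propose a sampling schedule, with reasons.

Model answer. Repeated opening will not disturb the humidity exposure, because each vial is sampled only once.

Any schedule, however, assumes a starting state, and this one is set by drying a solution at low temperature. Solutes saturate sooner when cool, and probably crystallize before a carrier can take them up. Fenofibrate loaded this way may therefore contain crystals on day zero. Early peaks would be blamed on moisture, and the amorphous lifetime would be underestimated.

The schedule should begin with a different preparation. Evaporate at the solvent's atmospheric boiling point, 77 °C, in a vented system. Reserve vacuum for 30 minutes of drying below 10 mbar after the liquid disappears. Test immediately by diffraction and calorimetry, since even hot processing can leave traces at 30%, and reduce the loading towards 20% only if these appear. With a clean baseline, sample three vials per humidity at one, two, four and eight weeks, holding spares for later.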